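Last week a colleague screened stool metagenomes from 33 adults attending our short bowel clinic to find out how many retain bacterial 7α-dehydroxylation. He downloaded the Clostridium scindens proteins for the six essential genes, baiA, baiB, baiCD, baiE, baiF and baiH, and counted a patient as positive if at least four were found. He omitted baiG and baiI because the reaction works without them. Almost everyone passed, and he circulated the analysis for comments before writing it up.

The prevalence should not be reported yet. His rule can be satisfied without baiE, the one gene on his list that should carry the decision. The other five can turn up together in short bowel patients who have virtually no secondary bile acids, most likely through homologs in unrelated bacteria. Four such matches are scarcely more convincing than one, and a nearly universal pass rate in this clinic suggests nonspecific matching.

I recommend the following revision.

First, he should restore baiG and baiI. A gene can identify an operon without being needed for its chemistry.

Second, he should add sequences from uncultured Oscillospiraceae (CAG:103 and UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25, with related proteins as decoys. The Oscillospiraceae can account for most human gut baiE, so his present references could turn false positives into false negatives once baiE decides. A permissive cutoff is a poor substitute because it also captures baiE-like genes outside intact operons.

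Third, he should repeat the search at 80% identity over 30 residues, demand two independent fragments per gene, and view the whole patient-by-gene table.

Fourth, he should count baiE accompanied by baiG or baiI as positive, using the common five only as a consistency check. Absence of all three is negative. Anything else needs its alignments read, with baiE breaking the tie. Strain c-25 produces deoxycholic acid without a baiG ortholog, so missing support cannot disqualify a patient.

Fifth, he should qualify negatives wherever read pairs × plausible carrier abundance × gene length / genome length comes to only a few fragments. At roughly 500 bp, baiE is easy to miss.

Finally, this replacement rule is itself provisional. He should have bile acids measured in some positive, negative and uncertain stools, and confirm that deoxycholic and lithocholic acids are substantial in the positives while primary acids dominate the negatives.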